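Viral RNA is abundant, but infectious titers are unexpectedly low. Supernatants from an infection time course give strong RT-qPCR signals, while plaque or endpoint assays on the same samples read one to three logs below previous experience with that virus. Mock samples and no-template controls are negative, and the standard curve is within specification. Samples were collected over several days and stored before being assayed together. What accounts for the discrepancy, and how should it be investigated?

The likeliest explanation is loss of infectivity during storage. A short RT-qPCR target survives handling that inactivates virions, and your controls validate only the PCR. In order of likelihood, I would consider these causes:

1. The samples deteriorated. Days at 4°C, storage at −20°C, repeated thawing or pH drift can cost logs, particularly with enveloped viruses. Clarify promptly, snap freeze single-use aliquots and keep them at −80°C, with a stabilizer such as sucrose if the virus needs one. Thaw quickly and hold on ice.
2. The infectivity assay has lost sensitivity. Check cell passage and confluence, the overlay and any required supplement, such as trypsin. Replace suspect cells and reagents.
3. The RNA does not represent infectious progeny. Residual inoculum inflates early samples, while dying cells and virus decaying at 37°C inflate late ones. Wash after adsorption, take a time zero sample and harvest before extensive cell death.
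4. The stock is rich in defective particles. Return to an early passage and amplify at low multiplicity.

First, titrate a trusted reference aliquot beside a few stored samples. If the reference also reads low, fix the assay. Then plot genome copies per infectious unit against collection time. A ratio that is worst in the longest-stored samples suggests storage, although leftover inoculum can confound this. One that worsens late suggests cell lysis or decay in culture, while a uniform shift fits freezing damage or defective particles.

The deciding experiment is a short repeat infection. Split one harvest, titrate part immediately, and put the rest through the original storage conditions, including the reference in each assay. Falling titer with unchanged RNA confirms storage loss. If fresh material is also poor, compare an earlier stock and use RNase treatment before extraction to estimate unprotected RNA.

If storage is responsible, repeat the time course rather than applying a correction factor, since losses are unlikely to be equal. The existing results can still be reported as RNA kinetics.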